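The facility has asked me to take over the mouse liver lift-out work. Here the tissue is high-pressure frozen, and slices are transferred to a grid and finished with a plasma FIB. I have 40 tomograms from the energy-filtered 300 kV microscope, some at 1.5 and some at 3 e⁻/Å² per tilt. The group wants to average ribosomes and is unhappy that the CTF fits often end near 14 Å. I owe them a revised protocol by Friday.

Turning up the exposure would be the easiest revision. But a lifted-out slice is still a slab of cellular material, whichever beam shaped it. For untilted lamellae at around 1–9 e⁻/Å², more dose makes the fitting program more confident without taking it much further out. The reach of the fit follows thickness. That makes sense if the range of defocus through the slab smears the outer rings, because a longer exposure would record the same smearing.

First, I will find the image in each series where the beam is normal to the slice. Mounting angles vary, so this may not be stage zero. I will note its score and its fitted resolution as two distinct quantities.

Next, I will measure thickness at that spot in the tomogram and plot fitted resolution against it, marking the two doses. Any comparison between them has to be at the same thickness, or a well-polished batch could pass for a dose effect.

Then I will read off how thin we must go for the resolution the group needs, and write that into the polishing and targeting instructions. This is the main change. I can pencil in 180 nm as an upper limit for averaging, remembering that it is no proven CTF threshold.

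Finally, I will measure the next slices to see that they are thinner and that their fits extend. Scores cannot settle that. The relationship is correlational and rests on little variety of specimens, so our plot must supply the expected gain, and I will promise nothing about high tilts.

The tilt step is a matter for alignment and averaging. I will specify 3° over ±60°, giving 120/3 + 1 = 41 images, each receiving about 3 e⁻/Å² from a total of 125 e⁻/Å².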